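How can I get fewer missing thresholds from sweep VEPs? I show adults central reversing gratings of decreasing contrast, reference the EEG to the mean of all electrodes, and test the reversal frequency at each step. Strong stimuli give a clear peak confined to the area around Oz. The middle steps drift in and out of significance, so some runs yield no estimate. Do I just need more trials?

Steps drift like that when a fading response approaches the level of the ongoing EEG. Much of that activity is common to neighboring occipital sites, so a whole-head mean barely cancels it, and may add jaw or movement artifacts from elsewhere. Before collecting more trials, change the reference.

Fix any bad channels, then compute, for each channel, V − (Oz + O1 + O2 + POz + Iz)/5. Oz does not cancel itself. It becomes 0.8 times its difference from the mean of its four neighbors, which is roughly a Laplacian. You sacrifice some response, but with such a narrow peak you can shed proportionally more noise.

Average the trial waveforms per step and take the spectrum. Judge the outcome by z = (response amplitude − mean of nearby noise bins)/their standard deviation, because microvolts will fall regardless. Use the one electrode with the highest mean z across the stronger half of the sweep. Pooling the five waveforms would give zero.

The size of the gain varies, so compare z-scores, missing estimates and repeat agreement with your current pipeline.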